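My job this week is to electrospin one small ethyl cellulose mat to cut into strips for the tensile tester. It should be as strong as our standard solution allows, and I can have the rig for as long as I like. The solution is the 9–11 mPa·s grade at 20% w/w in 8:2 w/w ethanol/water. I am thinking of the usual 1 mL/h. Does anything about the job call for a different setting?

I would change the feed if I were being asked for a lot of fiber, or for pores. In that case I would spin downward and try 150 mL/h, where this solution runs steadily for short periods despite the unsteadiness it can show at 10–30 mL/h. Staying slow would mean giving up a more than hundredfold gain in output.

But this request is for strength, and the fast-fed fibers are somewhat weaker, as well as thicker and porous. With one small mat to make and unlimited rig time, extra output buys me nothing. Slow feeding gives the stronger, solid fibers. It gives beads too, which I can accept here.

So I'll set up in the fume hood at around 25 °C and 40% humidity, with a 22 G needle facing down, the collector 20 cm beneath it, and 15 kV applied. I'll collect until the mat is thick enough to handle, dry it, look it over under the microscope and cut the strips. The pump stays at 1 mL/h.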